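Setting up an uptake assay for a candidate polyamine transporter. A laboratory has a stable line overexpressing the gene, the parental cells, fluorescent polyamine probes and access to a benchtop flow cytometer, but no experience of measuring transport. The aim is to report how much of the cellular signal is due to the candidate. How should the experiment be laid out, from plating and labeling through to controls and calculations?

Compare initial uptake rates in the two lines, using a competitor to check specificity.

1. Seed about 100,000 cells per well in 12-well plates, aiming for 70 to 80% confluence in both lines, since growth affects uptake.
2. Pilot 0.5 to 10 µM probe for 10 to 120 minutes at 37 °C. Choose conditions where uptake is linear with time, heat-inactivating any serum to limit probe oxidation.
3. For each line, run triplicates of unstained cells, probe alone, probe with competitor, and probe at 4 °C to check surface binding. Compete with the spermidine analog MGBG (10 µM, 30-minute pretreatment) or 100-fold unlabeled polyamine, keeping exposure short because either can kill overexpressers. Pilot any blocker in your cells, since the common inhibitor benzyl viologen can miss uptake driven by overexpressed ATP13A4, for example.
4. Stop with three ice-cold PBS washes, detach briefly, and keep on ice in PBS with 1% BSA and a viability dye.
5. Record median fluorescence from 10,000 live singlets at fixed settings, chosen to keep the brightest sample on scale.
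6. Subtract each line's 4 °C signal from its probe-only signal, as competed wells may retain some uptake. The candidate's share of uptake is (overexpresser minus parental) divided by overexpresser, so corrected values of 1,000 and 200 give 80%. Report the mean and spread from three independent days.

This measures uptake added by overexpression. An inactive mutant expressed at similar levels ties it to transport activity, while a knockout tests the endogenous contribution. Confirm key results with radiolabeled polyamine, because the dye can alter recognition.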